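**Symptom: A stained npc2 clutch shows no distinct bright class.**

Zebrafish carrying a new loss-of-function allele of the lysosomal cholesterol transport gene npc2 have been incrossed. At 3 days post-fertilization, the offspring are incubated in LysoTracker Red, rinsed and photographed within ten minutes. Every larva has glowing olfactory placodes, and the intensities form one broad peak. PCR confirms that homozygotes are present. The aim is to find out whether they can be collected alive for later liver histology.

**Possible cause:** The photographs may have been taken before a difference could develop. Healthy larvae load readily with LysoTracker. Even npc1 null larvae are only a little brighter than their siblings at first, and are recognized by placodes that stay bright after about two hours out of the dye. Support for that method is narrow and concerns one npc1 allele, so test whether npc2 mutants also retain dye before relying on it.

**What to do:**

1. Take a fresh 3-day clutch and a separate group of known wild types. Wash both twice with egg water.
2. Dilute 1 mM LysoTracker Red DND-99 stock 1:1000 and stain for one hour away from light.
3. Wash three times and place the larvae in individually numbered wells.
4. **Let the dye clear in fresh egg water at 28.5°C in the dark, with two hours as your starting estimate.** This interval is what allows contrast to emerge, and rapid washes will not do the same job.
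5. At one, two and three hours, briefly anesthetize the larvae in 0.16 mg/ml tricaine. Score the placodes ahead of the eyes as bright or dim, then return the fish to clean water. Stagger batches to keep their intervals equal.
6. Trust a score only once the wild types have faded. If they remain bright, renew the water and extend the wait.
7. Genotype all the larvae, including the dim ones.
8. For each interval, calculate purity as bright homozygotes divided by all bright larvae, and recovery as bright homozygotes divided by all homozygotes.

**How to decide:** Adopt an interval that gives high purity and enough mutants for histology. Roughly one larva in four should stay bright, and a large surplus points to unfinished clearance. If purity stays near the one in four expected by chance, or all genotypes fade together, identify this line by genotyping instead.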